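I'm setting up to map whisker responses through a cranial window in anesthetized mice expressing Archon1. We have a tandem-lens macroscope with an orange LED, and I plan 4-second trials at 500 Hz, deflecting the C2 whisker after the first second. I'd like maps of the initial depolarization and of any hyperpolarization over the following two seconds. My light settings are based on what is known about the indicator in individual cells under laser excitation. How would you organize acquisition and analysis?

Build the session around finding out what your baseline does. Depolarization brightens Archon1, so a recording that simply fades will look like the late hyperpolarization you want to map. In acute mouse cortical slices, on one lamp- or LED-lit rig at least, the fade is several percent in 3 seconds and exceeds the average evoked response. The size in your living mice could be quite different, and the single-cell laser figures cannot be trusted to supply it.

1. Interleave whisker trials with two sets of sham trials, A and B, in which the whisker stays still. Keep the 4-second duration, field, LED power and rest interval the same. Give all three sets equal numbers of trials so that their averages have comparable noise.

2. From sham A, report the starting brightness over the barrel, the counts lost by the last frames, and the percentage lost.

3. Convert every trial to ΔF/F, pixel by pixel, against its own first frames. Average within each set.

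4. Subtract the sham A movie from the whisker movie, and make your early and late maps from the difference.

5. Subtract sham A from sham B, and make the same maps with identical smoothing, time windows and color scale. Whatever appears in these estimates the error of your correction.

The last step decides what you can interpret. High-pass filtering is no shortcut around it, because a filter that removes slow drift also removes slow voltage. Even after subtraction, a flat late map does not exclude a small hyperpolarization. Shams also cannot reveal optical changes that the whisker itself evokes, including changes in blood volume.

Keep your settings and correct routinely for features that stand far above the sham-only maps. If the late dip is about their size or smaller, publish the early map once it passes, and record electrically in the C2 column before calling the dip a hyperpolarization.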